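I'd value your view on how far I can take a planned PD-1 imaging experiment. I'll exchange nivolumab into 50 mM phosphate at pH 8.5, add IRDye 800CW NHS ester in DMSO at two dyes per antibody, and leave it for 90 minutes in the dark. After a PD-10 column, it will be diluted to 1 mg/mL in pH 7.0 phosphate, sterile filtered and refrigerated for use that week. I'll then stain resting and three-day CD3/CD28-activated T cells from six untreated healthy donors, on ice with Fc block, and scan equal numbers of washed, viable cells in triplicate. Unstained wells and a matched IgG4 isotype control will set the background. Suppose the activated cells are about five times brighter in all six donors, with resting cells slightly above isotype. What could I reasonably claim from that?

The scan measures antibody-associated fluorescence per well, which, with equal viable cell numbers, reflects average binding per cell. Staining on ice limits internalisation, and untreated donors have no therapeutic antibody occupying PD-1.

One concern is that labelling could impair nivolumab, since NHS esters modify lysines and IRDye 800CW adds bulk and charge. At an input of two dyes per antibody, however, substitution is light and spread over many sites. Any inactive fraction would reduce the signal in both groups and could not create a fivefold difference. Desalting and brief refrigerated storage are appropriate for this conjugate.

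A second concern is that activated T cells are larger and may show more autofluorescence or nonspecific uptake of conjugate and residual dye. To explain the result, that background would need to approach the nivolumab signal on activated cells. Autofluorescence is low near 800 nm, Fc block and washing limit other binding, and a similarly labelled isotype on activated cells measures what remains. This is an unlikely explanation, particularly because strong PD-1 induction after three days of stimulation is expected, as is a small positive population among resting cells.

Provided the activated-cell isotype is low, the reasonable claim is that labelled nivolumab retains binding and distinguishes activated from resting human T cells in vitro across six donors, consistent with increased surface PD-1. The fivefold figure describes fluorescence per cell. It is not an exact receptor ratio, especially with the resting signal close to background, and it does not separate more positive cells from more PD-1 on each. Competition with excess unlabelled nivolumab would strengthen the specificity claim. Unchanged affinity, detection of exhaustion and performance in vivo would each require separate experiments.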